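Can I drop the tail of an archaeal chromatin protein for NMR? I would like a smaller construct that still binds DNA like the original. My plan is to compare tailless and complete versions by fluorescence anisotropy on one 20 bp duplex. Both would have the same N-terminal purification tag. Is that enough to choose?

Most people would start with that pair and trust the tags to cancel. They don't always. In one basic DNA-binding enzyme, the tag handicaps just the shortened form, overstating the missing domain's role on short DNA. Untagged, that form falls behind only as the DNA lengthens. For your protein, that is grounds for checking.

Prepare both untagged, by one protocol that removes nucleic acid, and titrate 1 nM labelled 20, 40 and 60 bp duplexes. For cellular validation, tag each end separately. Drop the tail if untagged affinity holds at the lengths you want your structure to represent.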